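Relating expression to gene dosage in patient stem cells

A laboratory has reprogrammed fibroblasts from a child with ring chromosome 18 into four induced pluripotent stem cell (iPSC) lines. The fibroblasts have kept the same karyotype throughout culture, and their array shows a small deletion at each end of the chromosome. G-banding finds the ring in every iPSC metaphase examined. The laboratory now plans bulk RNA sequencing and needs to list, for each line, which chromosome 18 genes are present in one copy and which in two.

Copy number must be measured in each line at the passage used for RNA. Sister chromatid exchange can produce dicentric or interlocked rings, which break, rearrange or disappear. This can happen in iPSCs even when the fibroblasts and sibling clones are stable. Banding samples only dividing cells and resolves ring content poorly, so a ring may appear in every spread while donor-based labels overstate dosage by up to one copy along most of the chromosome.

1. Divide one harvest of each line between DNA and RNA. Work early, although changes can appear by passage five.
2. Run a copy-number array with SNP probes, and compare it with the donor profile.
3. Convert each segment's log2 ratio L to mean copy number, C = 2 × 2^L. Calibrate noise and signal compression on regions of known copy number. For a simple one-copy loss, the affected cell fraction is about f = 2 − C.
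4. Assign one or two copies only where the segment fits that value within noise. Exclude intermediate values or model them continuously, and mark gains separately.
5. Examine heterozygosity. Two copies with chromosome-wide homozygosity indicate isodisomy, in which the ring has been lost and the normal homologue duplicated. Even the deleted ends then have two copies. Also inspect other chromosomes, particularly for trisomy 12 or 17.
6. Compare with the metaphase counts. Marker chromosomes warn of fragmentation, but their absence does not exclude it. Where results conflict, use the matched array for bulk dosage.

Without matched DNA, donor labels remain provisional. An untested fallback is to look for runs of reduced expression and allelic imbalance at donor-heterozygous SNPs, where the expected ring allele fraction is (1 − f)/(2 − f). Never test dosage effects with labels derived from expression levels.

The evidence is too limited to give failure rates or chromosome-specific rules. Some rings persist for dozens of passages, and donor breakpoints are usable once matched DNA confirms them. These cautions do not extend to ordinary deletions on linear chromosomes.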